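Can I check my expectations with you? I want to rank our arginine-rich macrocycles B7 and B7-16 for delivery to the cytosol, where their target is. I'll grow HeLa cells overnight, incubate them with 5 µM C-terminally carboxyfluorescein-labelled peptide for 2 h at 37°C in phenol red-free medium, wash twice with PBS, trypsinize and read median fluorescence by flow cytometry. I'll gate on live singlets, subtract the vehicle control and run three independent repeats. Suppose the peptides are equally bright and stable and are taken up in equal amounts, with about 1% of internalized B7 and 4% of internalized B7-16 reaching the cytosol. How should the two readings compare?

The cytometer sums fluorescence from the whole cell, and washing and trypsin only remove surface peptide. That leaves 99% of B7 and 96% of B7-16 in endosomes and lysosomes. Acid dims fluorescein there, but does it dim it enough? If trapped peptide is roughly 30% as bright, the signals are about 31 versus 33. Even at 10% brightness, they're only about 11 versus 14. Trapped material dominates either way.

To rank delivery, you'd need a cytosol-selective readout, such as a chloroalkane penetration assay with cytosolic HaloTag. Your present readings will be nearly the same, with B7-16 perhaps 5–25% higher, hiding its fourfold advantage.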